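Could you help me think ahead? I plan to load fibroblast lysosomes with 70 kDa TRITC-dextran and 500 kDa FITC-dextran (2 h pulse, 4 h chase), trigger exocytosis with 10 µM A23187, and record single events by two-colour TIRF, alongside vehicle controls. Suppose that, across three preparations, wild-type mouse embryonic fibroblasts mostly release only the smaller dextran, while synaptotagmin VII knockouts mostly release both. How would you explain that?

After the chase, both dextrans should sit together in lysosomes, and what leaves during fusion depends on how wide the pore opens and for how long. A 70 kDa dextran is roughly 12 nm in hydrodynamic diameter, and a 500 kDa dextran roughly 30 nm. Both are flexible and vary in size, so these are not sharp cutoffs. Still, a lysosome that loses the smaller while keeping the larger has opened a restricted pore, whereas rapid loss of both points to a wide pore or full fusion.

Since size and dye change together, could the dyes be deciding what escapes? FITC would have to hold its dextran inside the lysosome, and do so only in wild-type cells. Each dye is only about 0.4 kDa, sparsely attached to a large, hydrophilic polymer, and the same FITC-dextran leaves the knockout lysosomes readily. Dye chemistry is therefore not a credible explanation for the difference. Fluorescein does brighten when the acidic lumen is neutralised, but that helps your scoring: retained dextran remains as a bright green spot while the red signal falls, and released dextran spreads and fades.

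With the pattern holding across three preparations, and provided events are rare with vehicle, the comparison tells you about what happens after calcium triggers fusion. The knockouts clearly still fuse their lysosomes, so synaptotagmin VII is not essential for opening the pore under this stimulus.

The best explanation is that synaptotagmin VII normally restricts fusion pore expansion. Wild-type lysosomes mostly open a narrow or short-lived pore that passes the 70 kDa dextran and retains the 500 kDa one, while in the knockouts the pore dilates far enough to release both.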